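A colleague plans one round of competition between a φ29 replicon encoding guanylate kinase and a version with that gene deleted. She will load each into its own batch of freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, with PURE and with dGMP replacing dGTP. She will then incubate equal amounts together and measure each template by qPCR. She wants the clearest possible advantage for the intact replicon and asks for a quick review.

Change the membrane first. In these liposomes, kinase-free DNA replicates substantially beside producers, despite separate loading and the charge on nucleotides. The intact replicon will still lead, but by a reduced margin.

Use DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%, which roughly doubles the ratio of active to inactive amplification in such a mixture. Coat the beads fresh, since keeping cholesterol-containing beads beyond two days at −20 °C can compromise the reaction. The benefit will stay only partly with the producers, so she should allow for some deletion-template growth and proceed with the cholesterol recipe.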